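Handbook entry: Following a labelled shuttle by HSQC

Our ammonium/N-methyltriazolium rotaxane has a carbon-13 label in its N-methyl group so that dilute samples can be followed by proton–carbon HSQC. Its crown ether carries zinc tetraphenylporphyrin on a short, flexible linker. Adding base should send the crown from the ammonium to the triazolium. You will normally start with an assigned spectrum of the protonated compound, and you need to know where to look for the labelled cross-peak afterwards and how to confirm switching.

1. Look about 0.6 ppm downfield in the proton dimension. Porphyrin-free shuttles would lead you to look upfield, but this dication probably folds tightly, with the porphyrin already shielding the vacant triazolium. Shuttling loosens the fold, and the methyl loses more shielding than the crown supplies. This prediction does not cover the carbon dimension.

2. Sketch what the porphyrin can reach in each state. An extended drawing hides contacts, since long alkyl spacers bend and even short linkers can turn.

3. Locate the ring with an ordinary proton spectrum. Expect changes of about +1.5 ppm for the triazolium C–H, +0.7 ppm for its adjacent CH₂, and −1.2 ppm for the CH₂ groups flanking the ammonium. If these agree, accept the switch. Do not add more base in pursuit of an upfield methyl.

4. Switch a porphyrin-free analogue under the same conditions. Its methyl should move upfield, which ties the reversal to the pendant. In the porphyrin compound, changes of 0.1–0.4 ppm far from either station also suggest folding.

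5. If you need geometries, run repeated conformer searches on both states, for example with CREST and GFN-xTB. Keep closed, half-open and open structures, sorted by solvent-accessible surface area and contacts at zinc, so that no family is discarded early.

6. Rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), because the last two terms can change the order. Normalize the weights exp(−ΔG/RT) to obtain populations, and check that the populated structures explain the methyl shift.

Leave a generous margin when picking peaks. The folding explanation rests mainly on implicit-solvent calculations, and the direction of the shift is more secure than its size. Test any other aromatic pendant before applying this entry to it.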